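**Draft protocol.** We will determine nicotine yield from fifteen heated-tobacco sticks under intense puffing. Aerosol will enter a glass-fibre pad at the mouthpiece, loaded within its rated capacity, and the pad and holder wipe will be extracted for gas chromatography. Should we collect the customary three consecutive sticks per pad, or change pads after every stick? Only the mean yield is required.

**Comments.** Successive samples meet the same fibrous surface, and solids often retain more than we intend. Beads carrying lead-binding DNA, for example, also catch metals regardless of the DNA's sequence. In online aerosol analysis, nicotine can fall and lag over successive sticks, probably through absorption into deposits, so only early sticks on a clean path are trusted.

That error requires retained nicotine to be left out of the measurement. Here the deposit is itself the sample, with no transfer line ahead of it. Nicotine absorbed by an earlier stick's condensate ends up in the same extract, so extra pad changes would only add work.

1. Collect three consecutive sticks on each of five pads.
2. Extract each pad with its holder wipe and quantify nicotine.
3. Divide each result by three and average across pads.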